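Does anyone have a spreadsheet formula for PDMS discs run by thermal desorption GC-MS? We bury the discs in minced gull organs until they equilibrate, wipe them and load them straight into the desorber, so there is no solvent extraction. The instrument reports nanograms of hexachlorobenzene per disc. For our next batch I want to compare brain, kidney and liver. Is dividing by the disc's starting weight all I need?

You also need each disc's weight gain, because heating releases analyte from absorbed lipid too. Use a microbalance before exposure, and again after wiping, rinsing and drying, ahead of desorption. Then enter C = A / [m(1 + Kf)], with A the blank-corrected nanograms, m the starting weight, f that disc's fractional gain and K the lipid/PDMS partition coefficient (roughly 23 if unavailable).

Don't substitute an average gain or organ fat content. Lean kidney can contribute double what fattier brain does. Data on this are sparse, so check your gulls with replicate discs.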